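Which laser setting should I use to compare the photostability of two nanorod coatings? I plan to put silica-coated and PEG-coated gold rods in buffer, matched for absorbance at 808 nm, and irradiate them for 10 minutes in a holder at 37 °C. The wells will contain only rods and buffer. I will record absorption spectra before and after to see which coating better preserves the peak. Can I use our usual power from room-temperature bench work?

Yes, your usual power is fine for this comparison.

Moving from the bench to 37 °C is a concern when the readout is cell survival. Some mouse glioma and melanoma cultures tolerate an 808 nm exposure at room temperature but are damaged by it at 37 °C, even with no rods in the well. The particles can then get credit for deaths caused by the beam. In that kind of work, you titrate each line without particles in the final warm setup and stay below the first drop in viability.

Your wells hold rods and buffer, and your readout is a spectrum. There are no cells to injure and no killing to misattribute, so a viability threshold has no bearing on your choice.

What you need is equal treatment of the two coatings. Keep the volume, starting absorbance, beam position and exposure time the same, and hold an unirradiated portion of each suspension at 37 °C for reference. Then irradiate both at your bench power and compare the changes in peak height and position.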